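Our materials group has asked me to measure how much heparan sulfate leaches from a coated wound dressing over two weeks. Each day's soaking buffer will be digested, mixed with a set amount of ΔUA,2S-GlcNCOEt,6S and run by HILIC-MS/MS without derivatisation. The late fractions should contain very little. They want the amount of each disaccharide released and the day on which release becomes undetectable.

By the last fractions, our internal standard may be the most abundant disaccharide in the vial. If it contributes signal to the very similar ΔUA,2S-GlcNAc,6S, I could report a steady trickle that never left the dressing. A plain buffer blank would miss this completely.

So I need replicate blanks containing the spike, injected before the rich early fractions, with all analyte channels examined. I cannot predict our lot's contribution, so I will also try a quarter and twice the usual spike. If the background scales accordingly, I will use the least that gives precise areas, or change lots, and match the concentration throughout.

For each disaccharide, I will divide summed fragment area by internal standard area, subtract the spiked blanks' mean ratio and divide by the calibration slope. My detection limit will be 3.3 times the standard deviation of the blank ratios over that slope, checked with replicate weak standards.

Fractions below it will be marked as not detected. I must also explain that one disaccharide dropping out early may only reflect its higher floor.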